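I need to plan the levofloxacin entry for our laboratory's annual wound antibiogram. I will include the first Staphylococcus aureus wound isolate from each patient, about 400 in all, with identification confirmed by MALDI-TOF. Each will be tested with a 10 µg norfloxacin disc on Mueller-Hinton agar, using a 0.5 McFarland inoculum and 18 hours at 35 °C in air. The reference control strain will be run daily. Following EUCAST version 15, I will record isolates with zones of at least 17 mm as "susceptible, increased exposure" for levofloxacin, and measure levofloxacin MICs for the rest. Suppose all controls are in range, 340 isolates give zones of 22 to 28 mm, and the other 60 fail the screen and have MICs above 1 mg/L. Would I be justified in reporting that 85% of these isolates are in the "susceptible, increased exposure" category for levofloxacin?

Most of these isolates will never have been tested against levofloxacin itself, so the figure depends on whether norfloxacin can stand in for it. In staphylococci, the common resistance mutations affect targets shared by the fluoroquinolones, and norfloxacin is a sensitive detector of them. EUCAST provides the screen for this purpose and allows screen-negative S. aureus to be reported as "susceptible, increased exposure" to levofloxacin. The wording is right too, because its breakpoints place even wild-type isolates in that category, reflecting the dosing required.

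Could measurement error have put isolates on the wrong side? The disc, agar, inoculum and incubation follow the standard method, and the daily controls are in range. The smallest passing zone is 22 mm, a full 5 mm above the cutoff, so a reading error of a millimetre or two would change nothing. MALDI-TOF confirmation makes it unlikely that I am applying the rule to the wrong species.

Failing the screen does not by itself establish levofloxacin resistance, and treating it that way could understate the usable proportion. Here, though, all 60 have measured MICs above the resistance breakpoint of 1 mg/L. None belongs in the numerator, and no isolate is left unclassified.

The denominator also holds up. Taking the first isolate per patient prevents repeatedly cultured, resistant infections from being counted several times, and screening every isolate avoids the bias of testing only difficult cases. Wounds that get cultured may differ from those that do not, but a laboratory antibiogram describes the isolates received. The proportion is 340 out of 400, or 85%, with a 95% confidence interval of roughly 81% to 88% if I use it to anticipate similar patients.

I am confident that the statement is justified, and measuring MICs for the other 340 would add work for almost no information. I will report 85% as "susceptible, increased exposure" and 15% as resistant, noting that the categories follow EUCAST version 15, using the norfloxacin screen with MICs for isolates that failed it.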